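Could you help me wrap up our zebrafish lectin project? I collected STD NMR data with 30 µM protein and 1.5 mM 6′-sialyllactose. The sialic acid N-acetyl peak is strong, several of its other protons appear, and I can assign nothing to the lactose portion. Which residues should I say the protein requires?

These peaks arise when saturation reaches nonexchangeable protons close to the protein. Hydroxyl contacts go unseen in D2O, and crowded resonances conceal others, so an apparently silent galactose could still be indispensable.

Before naming any residues, prepare three matched samples containing 6′-sialyllactose, 3′-sialyllactose or 2-O-methyl-α-Neu5Ac at 1.5 mM. Should all give signals, report that sialic acid is enough. Should only your original ligand do so, include galactose and the α2,6 linkage in the probable motif. Then verify that with affinity measurements, because a blank spectrum does not exclude binding.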